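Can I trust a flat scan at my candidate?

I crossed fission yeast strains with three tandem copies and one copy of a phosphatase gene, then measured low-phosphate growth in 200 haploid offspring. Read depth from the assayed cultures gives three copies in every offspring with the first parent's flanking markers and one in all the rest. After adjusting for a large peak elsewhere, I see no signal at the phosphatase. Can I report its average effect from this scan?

Your offspring's copy counts match their parental haplotypes, so yes, you can. Scans become misleading when an array changes size during a cross while the surrounding markers stay put. In that case, you would test each offspring's measured count within each major-locus genotype. Your marker already separates three copies from one exactly, so substituting counts would add no information.

Report the adjusted haplotype effect with its confidence interval. If that interval excludes the smallest growth difference you care about, conclude that the region has little average effect under these conditions.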